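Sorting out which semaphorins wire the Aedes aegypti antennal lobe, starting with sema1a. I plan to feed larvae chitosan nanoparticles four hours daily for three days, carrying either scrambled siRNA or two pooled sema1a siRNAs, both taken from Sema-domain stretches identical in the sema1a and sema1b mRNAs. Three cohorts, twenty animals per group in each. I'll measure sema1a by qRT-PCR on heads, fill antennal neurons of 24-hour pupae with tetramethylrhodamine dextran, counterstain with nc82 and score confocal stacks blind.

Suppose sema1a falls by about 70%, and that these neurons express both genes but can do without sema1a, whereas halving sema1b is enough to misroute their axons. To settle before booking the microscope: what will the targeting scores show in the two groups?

The outcome depends on which transcripts the siRNAs can cut. Accidental silencing through partial matches is possible, but it is usually weaker than cleavage at a perfect match, and here both siRNAs match sema1b perfectly. The neurons express both genes, so any cell receiving siRNA should lose both messages.

Abundance, turnover and site accessibility may differ, but the best rough estimate for sema1b is the same 70% fall. That leaves about 30%, against the 50% at which axons misroute. Escape would require sema1b to retain nearly twice the fraction that sema1a does. Competition for silencing complexes is unlikely to provide that protection, since they act repeatedly and evidently suffice for sema1a. Recovery after feeding could soften the effect, but pupal wiring follows within days, a span over which silencing commonly persists.

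The siRNA group should therefore show clearly more mistargeted axons, with some variation from uneven feeding, while the scrambled group looks essentially normal. The defects will come from loss of sema1b, although qRT-PCR for sema1a alone would make sema1a look responsible. Before booking the microscope, the siRNAs should be redesigned against divergent or untranslated regions and tested separately, with both transcripts measured. Selective sema1a knockdown should then score like the control.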